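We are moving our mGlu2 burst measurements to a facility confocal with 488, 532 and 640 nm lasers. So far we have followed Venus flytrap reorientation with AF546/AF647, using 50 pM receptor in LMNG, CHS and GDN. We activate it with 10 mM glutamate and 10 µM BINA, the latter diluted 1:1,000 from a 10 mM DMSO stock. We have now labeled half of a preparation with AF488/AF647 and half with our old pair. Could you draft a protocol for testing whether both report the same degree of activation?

The change that matters most is to give the AF488 sample 1 µM BINA. Although 10 µM is fine with green light, BINA raises the fluorescent background at 488 nm, and at a 200,000-fold excess over receptor it can mask single molecules. With glutamate saturating, 1 µM should preserve both recognizable bursts and full reorientation.

1. Make a 1 mM BINA stock and dilute it 1:1,000, which holds DMSO at 0.1%. Combine it with 50 pM receptor and 10 mM glutamate in buffered saline at pH 7.4 containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN.

2. Before using any protein, measure that buffer with and without BINA at your intended laser power. The count rate must sit well under the burst-search threshold, which is approximately one divided by the maximum interphoton time. For 0.16 ms, that is about 6 kHz. Do not skip this, because BINA's background is known only qualitatively, from a single setup.

3. Determine a background rate for every channel in every ligand condition, and apply corrected counts = raw counts − background rate × burst duration. Leftover donor-channel background pulls FRET down and pushes stoichiometry up. This arithmetic only repairs bursts you detected, which is why the dose comes down first.

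4. Run your AF546 half at 532 nm with glutamate and either 1 or 10 µM BINA. Matching active fractions show that the smaller dose saturates in your hands. A domain-closure sensor cannot answer this, because glutamate already closes most domains and BINA adds no significant closure.

5. Compare the two dye pairs by the share of molecules in the active state, since their raw efficiencies will differ even for the same conformation. State the BINA concentration beside each value.

Treat 1 µM as a starting value, and repeat step 4 whenever you change detergent, agonist or receptor variant. If no dose is both saturating and dim enough, stay with AF546.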